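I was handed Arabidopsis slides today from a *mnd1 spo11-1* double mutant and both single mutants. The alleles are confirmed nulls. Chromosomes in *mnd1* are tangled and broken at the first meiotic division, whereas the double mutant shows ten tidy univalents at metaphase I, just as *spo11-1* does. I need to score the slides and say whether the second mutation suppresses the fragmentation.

Could those univalents be concealing anything? That worry arises when programmed breaks form and may remain unrepaired, as in *mnd1 dmc1*. Pieces can then stay attached to their sisters, probably through cohesion, so the verdict must wait until anaphase II. But these plants lack SPO11-1, so the programmed breaks are not made and there are none to hide. I will score the first division as usual, divide fragmented cells by cells scored for each plant, and compare the three genotypes. I will describe suppression as the absence of breaks, without claiming repair.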